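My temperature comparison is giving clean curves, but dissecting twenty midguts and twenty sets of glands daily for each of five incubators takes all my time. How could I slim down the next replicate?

Keep all five temperatures, and use your existing curves to dissect each tissue only when it is informative. That should cut the work by well over half.

- Dissect midguts on one or two days per temperature, when oocysts are easy to count but have not begun to rupture. Take 25 to 30 each time. Keep a short time course only if oocyst growth is itself an outcome.
- Sample glands on about six days per temperature: one just before the expected first positives, three across the rise and two on the plateau. Space them a day or two apart in warm incubators and three or four apart in cool ones.
- Take 12 to 15 mosquitoes per gland sample and fit one curve across days. Keep 20 for the final point, since the plateau affects your estimate of the midpoint. With P. falciparum in Anopheles gambiae, keep both plateau samples at 20 or more above about 28 °C, where many oocyst-positive mosquitoes may never become gland-positive. Divide plateau gland prevalence by oocyst prevalence in your current data to see whether this affects you.
- Score glands as positive or negative unless you need sporozoite loads.

Before committing, thin your current data to this schedule and refit. If the midpoints, plateaus and intervals remain acceptable, go ahead. Keep the shared infectious feed, daily death counts and some spare mosquitoes in case development runs late, and swap temperatures between incubators if you can.

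If clashes remain, freezing heads and thoraces for batch qPCR frees your schedule, although it can detect sporozoites before gland invasion and needs calibrating against dissections.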